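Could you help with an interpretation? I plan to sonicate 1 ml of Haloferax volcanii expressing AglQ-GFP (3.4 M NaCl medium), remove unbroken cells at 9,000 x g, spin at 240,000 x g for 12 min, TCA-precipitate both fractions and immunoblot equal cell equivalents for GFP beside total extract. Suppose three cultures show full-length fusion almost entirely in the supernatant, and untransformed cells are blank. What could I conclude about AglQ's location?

Let's imagine we call AglQ soluble and turn out to be wrong. The blank cells establish antibody specificity, the full-length band excludes free GFP, and the total extract checks recovery. None of them shows where the membranes went, so we work backwards to the spin.

Sonication makes small vesicles, and 3.4 M NaCl is viscous and dense, roughly 1.13–1.15 g/ml, which slows their sedimentation several-fold. Could they stay up? Some probably will. But protein-rich haloarchaeal membranes should still be denser than the medium, and 240,000 x g over the short path of a 1 ml sample is a strong spin. Incomplete clearing would most likely split a membrane protein between the fractions. To get our result, nearly all of the membrane would have to remain suspended, which is much less likely, assuming a small-volume rotor. We can check cheaply, because the red carotenoid of Haloferax travels with its membranes. The opposite error, soluble protein trapped in the pellet, cannot explain a supernatant signal.

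We might also have shaken AglQ off a membrane partner. Keeping the salt near its native level avoids the disruption that low salt causes in halophile proteins, and sonication will not release an integral protein from its bilayer. A weak peripheral association could still be lost on dilution or through the tag, which limits how much we claim.

We can therefore conclude that AglQ-GFP behaves as a soluble protein, and that AglQ is most likely cytoplasmic, without excluding loose or transient membrane contact. We should confirm that the red material has pelleted, and ideally show the S-layer glycoprotein in the pellet on a stained gel of the same fractions. Only if those markers stayed in the supernatant would we need to withhold that conclusion and spin for longer.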